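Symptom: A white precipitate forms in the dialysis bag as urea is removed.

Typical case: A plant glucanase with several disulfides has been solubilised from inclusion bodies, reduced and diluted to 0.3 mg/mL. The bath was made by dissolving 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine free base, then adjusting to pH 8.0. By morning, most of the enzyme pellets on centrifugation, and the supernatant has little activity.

Possible cause: The final pH adjustment may have removed some protection. Arginine free base lifts this buffer to about pH 10–10.5, and that alkalinity can help prevent aggregation.

Remedy: Bring the phosphate and salt to pH 8.0 first, then add 8.71 g/L arginine free base. Record the pH without correcting it. Dialyse small samples in the cold against this buffer and a portion titrated to pH 8, and scale up whichever returns more total activity at a common assay pH. Run both, because the evidence comes from one protein.

Unsuitable for: Alkali-sensitive proteins or those with isoelectric points near 10.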